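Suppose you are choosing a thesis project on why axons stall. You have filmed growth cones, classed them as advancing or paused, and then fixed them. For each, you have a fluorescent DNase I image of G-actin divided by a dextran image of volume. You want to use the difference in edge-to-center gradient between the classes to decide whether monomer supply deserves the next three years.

These images form as DNase I binds monomers, filament pointed ends, and mitochondria, so rearranged organelles can mimic altered monomer supply. Before committing, permeabilize living sisters from each class in filament-stabilizing Triton buffer for 3–5 minutes, then wash, fix, stain, and image identically. Region by region, divide their mean DNase I intensity by that of fixed-first cones, ignoring dextran. Limited evidence suggests this residual fraction peaks centrally, probably hiding some peripheral enrichment. If its pattern differs between your classes, their different gradients may not reflect monomer at all.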